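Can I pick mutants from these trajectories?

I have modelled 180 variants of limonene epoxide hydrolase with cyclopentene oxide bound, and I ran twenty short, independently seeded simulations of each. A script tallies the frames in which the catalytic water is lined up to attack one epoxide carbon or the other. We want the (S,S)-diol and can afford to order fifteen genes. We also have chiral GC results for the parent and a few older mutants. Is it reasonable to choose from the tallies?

Yes. You are counting near-attack conformations, which is a sensible screen for this job.

The thing to check is what the reacting carbons carry. With bulky or conjugating groups such as phenyl rings, selectivity can depend on clashes and orbital alignment that develop only at the transition state. Ordinary dynamics never gets there, so those substrates call for DFT cluster calculations. Cyclopentene oxide is small and aliphatic, with no such groups, so carry on with your tallies.

1. Apply the same distance and angle cutoffs to every variant, discarding the equilibration frames.
2. Work out which carbon leads to the (S,S)-diol, remembering that attack inverts that centre.
3. Estimate the enantiomeric excess as (N_SS − N_RR)/(N_SS + N_RR), where each N counts the frames leading to that product.
4. Check that independent runs agree and that the known mutants lean the way your GC says.
5. Order fifteen variants that favour the (S,S)-diol and reach reactive poses reasonably often, since a ratio based on a handful of frames is mostly noise.

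Then measure their actual selectivities by GC.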